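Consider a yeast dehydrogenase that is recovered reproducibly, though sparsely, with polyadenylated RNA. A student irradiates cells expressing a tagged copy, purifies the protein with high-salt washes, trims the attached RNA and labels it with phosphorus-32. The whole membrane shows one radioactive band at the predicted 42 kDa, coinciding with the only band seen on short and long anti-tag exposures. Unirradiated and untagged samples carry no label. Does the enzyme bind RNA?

Yes, the ordinary reading holds. Extra care is needed when label runs away from the main band, because a weak hit may bind through a minor form. One then matches radioactive and tag-reactive bands, scores each separately and excludes cleavage after lysis before claiming a subpopulation, remembering that an unlabeled main band may still bind.

Here, all the label coincides with the sole detectable form, at its predicted mass. Subtract background, divide the radioactivity by the unsaturated tag signal, and report that the enzyme crosslinks to RNA.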